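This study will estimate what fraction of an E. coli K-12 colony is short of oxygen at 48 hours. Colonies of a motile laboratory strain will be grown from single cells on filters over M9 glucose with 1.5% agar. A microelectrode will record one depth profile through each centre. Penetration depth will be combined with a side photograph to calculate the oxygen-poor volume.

The usual calculation treats wild-type colonies as symmetric domes, trusting hard agar to make flagella irrelevant. Yet one motile K-12 strain, at least, grows asymmetrically on such filters, so a single view misrepresents its volume. Deleting its flagellin gene, fliC, gives symmetric, reproducible colonies.

We therefore plan on a ΔfliC parent. To see whether our line needs it, we will assess roundness and size in about 20 motile colonies at 24 and 48 hours. Unless those are round and consistent, we will grow matched ΔfliC colonies alongside and adopt that background throughout if it is rounder and less variable.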